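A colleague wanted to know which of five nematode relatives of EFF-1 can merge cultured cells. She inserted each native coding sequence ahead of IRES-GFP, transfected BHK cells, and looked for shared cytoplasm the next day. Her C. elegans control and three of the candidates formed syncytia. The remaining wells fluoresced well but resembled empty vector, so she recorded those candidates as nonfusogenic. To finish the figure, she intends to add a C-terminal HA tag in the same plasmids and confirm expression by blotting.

The negative calls are premature, and the next cloning step should be removal of the reporter cassette. A weak fusogen can work when expressed alone yet show nothing with IRES-GFP behind it. Fluorescence confirms delivery without measuring the upstream protein, and her control may simply be strong enough to tolerate the vector. Adding HA now would introduce a second uncertainty, since even short tags can disturb abundance, location or activity.

She should put all five into the same backbone with no tag and no second reading frame. Empty vector and EFF-1 belong on each plate, with a GFP plasmid in neighboring wells to track transfection. She should run both BHK and a readily transfected line such as 293T, then score cells stained for nuclei and F-actin. Reading old and new plasmids together at 18 and 48 hours will show whether the cassette matters here, which is worth checking because its effect on this family is unknown.

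Any candidate that reproducibly fuses only without the cassette is fusogenic, with construct-dependent detection. Tagging can follow for those still negative.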